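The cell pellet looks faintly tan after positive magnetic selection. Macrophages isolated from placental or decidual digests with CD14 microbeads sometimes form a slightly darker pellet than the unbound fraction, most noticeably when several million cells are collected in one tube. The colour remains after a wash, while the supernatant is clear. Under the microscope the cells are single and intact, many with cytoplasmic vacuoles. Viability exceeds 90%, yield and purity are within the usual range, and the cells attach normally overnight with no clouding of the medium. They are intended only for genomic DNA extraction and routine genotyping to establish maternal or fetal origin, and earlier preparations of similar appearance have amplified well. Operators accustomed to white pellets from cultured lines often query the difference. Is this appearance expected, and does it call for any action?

Yes, a faint tan pellet is expected, and no action is needed. CD14 microbeads contain iron oxide, which is brown, and the colour becomes visible when several million labelled cells are packed together. The beads are bound to the cells or internalised, so the tint survives washing while the supernatant stays clear. Tissue macrophages can also carry a little pigment of their own, and vacuoles are normal, particularly in Hofbauer cells.

Proceed with DNA extraction as usual, without trying to remove the beads. Stay within the kit's capacity, commonly about five million cells per spin column, or freeze the drained pellets at minus 80°C until convenient.

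A line in the protocol should save further queries: "A faint tan pellet is normal after CD14 microbead selection and does not affect routine genotyping."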